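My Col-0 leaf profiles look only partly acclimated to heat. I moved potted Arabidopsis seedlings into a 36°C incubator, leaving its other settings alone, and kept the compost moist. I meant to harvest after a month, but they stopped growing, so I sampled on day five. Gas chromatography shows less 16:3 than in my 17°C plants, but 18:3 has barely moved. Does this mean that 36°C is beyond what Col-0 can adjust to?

Profiles like yours arise when seedlings stall in hot, dry air and get harvested before their lipids have finished changing. The 16-carbon fatty acids respond within several days, whereas the main 18-carbon changes can take more than a week. The stall probably comes from leaves losing water faster than roots can replace it, which moist compost does not prevent. You have not yet found Col-0's limit.

Start again with relative humidity at no less than 80% for the entire exposure. Place a logger level with the plants, add a humidifier or vented domes until it reads high enough at 36°C, and confirm that the temperature has not drifted. Bring in seedlings after seven days at 17°C, and wait 25–30 days before cutting expanded leaves. Expect continued leaf production, no seed, very little 16:3, and less than half as much 18:3 as in your cool plants.

The cutoff comes from practical experience and is not precisely known. Keeping a few pots in drier air at the same temperature will show whether humidity explains your stall.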